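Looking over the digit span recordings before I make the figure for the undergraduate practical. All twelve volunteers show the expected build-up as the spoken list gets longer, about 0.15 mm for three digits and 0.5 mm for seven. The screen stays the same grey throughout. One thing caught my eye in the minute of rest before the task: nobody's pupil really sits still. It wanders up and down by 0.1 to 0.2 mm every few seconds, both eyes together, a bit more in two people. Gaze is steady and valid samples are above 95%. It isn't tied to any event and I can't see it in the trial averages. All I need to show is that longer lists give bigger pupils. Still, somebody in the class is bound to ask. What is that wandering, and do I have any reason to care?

That wandering is hippus, also called pupillary unrest, and it's no problem for your figure. Healthy pupils fluctuate even in constant light, and 0.1 to 0.2 mm every few seconds is quite ordinary. It reflects small changes in the autonomic drive to the iris, particularly the parasympathetic input, and partly follows arousal. Both eyes move together because they share that drive from the brainstem. The amount varies between people and tends to grow with drowsiness, so your two livelier traces are unremarkable too.

It disappears from the averages because it isn't locked to the digits. Each trial catches it at a different point, so the ups and downs largely cancel while the task response remains. It adds noise to single trials, but wouldn't produce an orderly increase with list length in all twelve people.

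You don't need extra filtering or any exclusions. I'd make the figure this way:

1. Subtract the mean of the second before the first digit from each trial, so that all trials start near zero.
2. Average within each person for each list length, then across people.
3. Plot one curve per length against time from the first digit, with standard error bands across the twelve volunteers. Mark where each list ends, since longer lists peak later.

Keep a raw resting trace from one of those two people on a spare slide, with both eyes overlaid. Next to a single trial and the group average, it makes a good demonstration of why we repeat trials: the wandering is about as large as your entire three-digit effect, yet averaging recovers that effect cleanly. If the students record their own data, warn them that one trial may show very little.

When somebody asks, you can say, "The pupil is constantly being adjusted by the nervous system, so it never sits quite still. Those adjustments aren't timed to the task, so they average out and leave the effect of memory load."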